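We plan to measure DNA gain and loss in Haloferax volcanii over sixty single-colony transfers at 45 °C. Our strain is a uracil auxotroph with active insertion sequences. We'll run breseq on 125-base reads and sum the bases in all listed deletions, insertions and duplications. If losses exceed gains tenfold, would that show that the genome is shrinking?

Your sum assumes that each entry gives an event's full length, although some events are much longer than a read. New copies of long repeats can be omitted from such listings, probably because their reads find a home at existing copies. An insertion sequence might then contribute only its duplicated target to your total, about a hundredth of the real gain. A growing genome could appear to shrink.

With Halobacterium, breseq can print just "(10 bp)1→2" for a complete element insertion. I would suspect this in Haloferax too, though your version and annotation may do better. Treat duplications matching your elements' target lengths as probable insertions, and check whether reads from each flank enter opposite element ends. Amplify examples of each length alongside the ancestor, with extension for several kilobases, and sequence both ends of enlarged products. Then redo the balance, entering each insertion once, as the element's length plus one target length.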